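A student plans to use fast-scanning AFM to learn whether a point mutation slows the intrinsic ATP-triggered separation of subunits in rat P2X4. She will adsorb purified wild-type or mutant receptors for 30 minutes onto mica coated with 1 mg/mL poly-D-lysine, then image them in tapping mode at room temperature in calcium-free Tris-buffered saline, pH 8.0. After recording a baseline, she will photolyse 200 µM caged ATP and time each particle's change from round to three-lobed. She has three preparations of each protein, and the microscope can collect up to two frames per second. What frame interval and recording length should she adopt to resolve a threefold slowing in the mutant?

What your student will record is the first frame in which an adsorbed particle looks three-lobed. That waiting time combines ATP release, binding, subunit movement and the delay until the tip returns, and she wants only the movement, as it would occur in an unconstrained receptor.

Photolysis need not dominate, since a brief, strong flash can release ATP well within one frame. Sampling is harder. P2X4 channels open within milliseconds to tens of milliseconds at high ATP. The visible separation could be a later, slower event, but nothing given establishes that. If it took 50 milliseconds in wild type and 150 in the mutant, nearly all particles of both would change within her first half-second frame. Longer recording would recover nothing.

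Suppose instead that it takes several seconds and is easily timed. To spread apart, subunits lying on polylysine must probably break and remake contacts with a strongly charged coating, without a membrane holding them in their normal arrangement. The time could then report release from the surface. A slow surface step shared by both proteins would conceal a real threefold difference, while a mutation that altered adhesion or orientation could create one. This is a risk rather than a demonstrated artefact, but the movies could not distinguish the explanations.

Her baseline helps exclude shape changes caused by tapping alone, and the calcium-free buffer is a defined condition common to both proteins. Three preparations address variation in purification. None of these tests surface restraint, which would recur in every replicate.

I would not adopt any frame interval or recording length for this as a test of intrinsic slowing. She should first move the receptors into lipid bilayers without polylysine anchoring, then set the timing from the wild-type transition there, which must take a second or more for this microscope. I am fairly confident the present design cannot establish an intrinsic rate, though the size of any surface effect is unknown.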